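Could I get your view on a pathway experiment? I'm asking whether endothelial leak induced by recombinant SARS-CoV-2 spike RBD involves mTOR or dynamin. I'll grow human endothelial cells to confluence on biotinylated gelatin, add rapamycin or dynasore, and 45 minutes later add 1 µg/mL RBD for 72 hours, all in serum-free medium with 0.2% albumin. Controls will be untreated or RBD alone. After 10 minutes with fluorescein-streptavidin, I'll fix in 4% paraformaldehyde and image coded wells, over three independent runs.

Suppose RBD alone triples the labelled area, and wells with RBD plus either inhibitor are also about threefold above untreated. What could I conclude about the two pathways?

The tempting reading is that neither inhibitor rescues the barrier, so RBD needs neither mTOR nor dynamin. But that assumes the leak in the inhibitor wells still comes from RBD, and you have no wells showing what the drugs do alone. Streptavidin labels any exposed gelatin, whether a junction has opened or a cell has died and detached.

Could the drugs expose enough to matter? Over an hour or two I'd be less concerned, but this is three days in cells already deprived of serum. Prolonged rapamycin can inhibit mTORC2 as well as mTORC1, weakening the Akt signalling that endothelial cells rely on for survival. Dynasore disrupts routine membrane traffic, has off-target effects on cholesterol and actin, and can be toxic over long exposures. An intact monolayer also has very little labelled area, so tripling it takes little damage. If the baseline were, say, 2%, uncovering another 4% would do it.

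So a drug could block RBD completely and substitute a similar leak of its own, or it could be harmless and offer no protection. Both drugs landing near the RBD value leans a little towards no effect, but with three runs, partial rescue plus some drug damage could easily look the same. Coding the wells won't separate those cases.

I'd add each inhibitor alone, with matched vehicle throughout, and count nuclei to track cell loss. Then compare RBD plus drug against that drug alone. If the drug alone stays at baseline and RBD still triples the area, that argues against a requirement, provided phospho-S6 or transferrin uptake confirms inhibition. If the drug alone is leaky, you'll need a shorter or gentler exposure.

As designed, you could say that RBD increases leak and that neither co-treatment lowered the total, but you couldn't rule either pathway in or out.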